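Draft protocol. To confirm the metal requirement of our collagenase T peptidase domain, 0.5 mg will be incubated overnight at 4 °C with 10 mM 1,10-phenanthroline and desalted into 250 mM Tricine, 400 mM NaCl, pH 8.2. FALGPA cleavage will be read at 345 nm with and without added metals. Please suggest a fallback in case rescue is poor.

Comments. The draft treats depletion as a clean subtraction. When a depleting agent also changes the protein permanently, replenishment fails and a real requirement goes unseen. Phenanthroline can act this way here, possibly by disturbing the zinc ligands: about half the activity goes, and neither metal nor the pair brings it back. Poor rescue would thus say nothing against zinc dependence. EDTA inactivation can be reversed, although experience elsewhere is mixed, so verify it on this preparation.

1. Treat fresh enzyme with 10 mM EDTA overnight at 4 °C, beside a mock.
2. Desalt as drafted and dilute to 0.1 mg/ml.
3. Give each sample no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both, for 30 minutes at 4 °C.
4. Expect residual activity, and obtain the lowest baseline with 1 mM EDTA in a separate assay.
5. Normalize to the mock with both metals, and look for a roughly fourfold rise in stripped enzyme given both.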